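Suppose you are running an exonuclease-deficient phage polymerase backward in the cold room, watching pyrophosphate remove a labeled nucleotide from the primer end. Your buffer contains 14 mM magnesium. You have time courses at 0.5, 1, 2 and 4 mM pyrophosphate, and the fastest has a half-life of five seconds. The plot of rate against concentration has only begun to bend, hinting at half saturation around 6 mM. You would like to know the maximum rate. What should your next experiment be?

Keep pyrophosphate with the enzyme–DNA, and add magnesium only at time zero, having confirmed that pyrophosphate cannot bind without metal. Premixed, they precipitate above roughly 5 mM, but precipitation takes about 30 seconds. So titrate to 12 mM and finish within 20 seconds. Fit k = kmax[PPi]/(Kd,app + [PPi]) directly. Don't scale by calculated magnesium occupancy, because when a slower step such as nucleotide release limits the rate, moderately slower chemistry barely shows. This rests on one enzyme, so time the clouding yourself and check that your rates stay hyperbolic.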